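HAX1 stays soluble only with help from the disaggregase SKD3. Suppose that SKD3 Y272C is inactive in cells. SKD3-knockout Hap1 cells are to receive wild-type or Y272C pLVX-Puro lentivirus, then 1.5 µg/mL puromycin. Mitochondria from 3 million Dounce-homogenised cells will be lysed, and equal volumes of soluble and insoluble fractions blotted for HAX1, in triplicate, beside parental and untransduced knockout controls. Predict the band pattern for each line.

Your blot reports where HAX1 partitions, so the prediction depends on whether each line has working SKD3 and whether the fractionation preserves that difference.

One concern is that incomplete lysis could leave soluble HAX1 trapped in the pellet. To hide the effect, it would have to trap most of the HAX1 even in parental cells, which is unlikely with adequate nonionic detergent and would be obvious in that control. Equal volumes give a direct solubility ratio if you resuspend the pellet in the same volume as the supernatant. Otherwise, the ratio is scaled equally across lines.

Another is that puromycin resistance does not guarantee SKD3 expression. Rescue would fail if most survivors made too little, but a selected pLVX pool usually expresses well enough, and modest silencing would only leave some residual pellet signal. Probing for SKD3 will also show whether Y272C is present but inactive, rather than absent.

I expect parental cells to show HAX1, at roughly 32 to 35 kDa, mainly in the soluble lane, with a faint insoluble band. Untransduced knockout cells should show the reverse, with a weak or absent soluble band and most detectable HAX1 in the pellet. Wild-type SKD3 should restore a largely soluble, parental-like pattern. Y272C should fail to rescue and resemble the knockout, with HAX1 mainly insoluble.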